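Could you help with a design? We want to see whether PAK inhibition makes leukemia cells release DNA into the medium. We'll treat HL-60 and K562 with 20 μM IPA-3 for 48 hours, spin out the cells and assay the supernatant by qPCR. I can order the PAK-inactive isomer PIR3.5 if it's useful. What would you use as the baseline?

Be careful about letting a modified copy of your treatment define zero. If the copy generates your signal by any route, the real effect shrinks or turns negative. Microscopists see this with tension sensors, whose supposedly slack controls can report more pull than the intact sensor, possibly through unintended attachments.

PIR3.5 could be your slack control. Under your conditions it can kill most HL-60 cells, far exceeding IPA-3. Dead cells spill DNA, so I suspect you would conclude that IPA-3 suppresses release.

Use vehicle as the baseline, and validate the isomer in each line, because neither vouches for the other. Test both compounds at 5, 10 and 20 μM, measuring death alongside DNA. If PIR3.5 kills, don't subtract it or take it as evidence that IPA-3 is off-target. Turn to PAK depletion and an unrelated inhibitor. Finally, your lines may accumulate different amounts of IPA-3, so match their densities and measure its fluorescence at one hour (405 nm excitation, 450 nm emission), subtracting untreated signal and dividing by cell diameter cubed.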